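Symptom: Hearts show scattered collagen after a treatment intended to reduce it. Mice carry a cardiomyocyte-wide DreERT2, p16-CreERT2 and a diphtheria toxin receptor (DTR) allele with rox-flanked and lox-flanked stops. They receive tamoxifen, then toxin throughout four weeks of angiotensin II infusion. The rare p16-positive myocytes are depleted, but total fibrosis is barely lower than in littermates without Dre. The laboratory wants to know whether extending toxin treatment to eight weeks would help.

Change the control before extending treatment. The most useful comparison is a littermate carrying cardiomyocyte Dre and DTR, without Cre, that receives both tamoxifen and toxin.

Dre removes its stop across the myocardium, leaving only the lox-flanked cassette to keep the receptor off. Slight read-through could let each dose kill ordinary myocytes, which are replaced by scar. Mice without Dre avoid this, so comparing against them can conceal a benefit. Longer dosing could deepen the problem. This mechanism is inferred from limited observations in liver, and the following steps test whether it applies to your hearts.

1. List the cells that each driver alone leaves behind one stop. Estimate unintended deaths as number of cells × fraction recombined × chance of lethal leak. If leak is unknown, suspect the largest population, here the myocytes.
2. Breed the Dre-plus-DTR control first. If resources allow, also include Cre plus DTR, and both drivers without DTR. If you use only the first, report that the p16 knock-in and Cre activity are unmatched.
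3. Keep tamoxifen, toxin and angiotensin II schedules identical in every group. Leaving out either tamoxifen or toxin removes the very damage you need to measure.
4. Map collagen by region as well as measuring the total. A pattern found only in mice carrying both Dre and DTR, regardless of Cre, suggests an artifact.
5. Pilot the whole schedule in tamoxifen-treated Dre-plus-DTR mice without angiotensin II, giving some toxin and others vehicle. Measure cardiac troponin, cell death and collagen. Do this even if no reporter fluorescence is visible, because trace receptor can be enough for killing.
6. Select the shortest course that clears the targets with little background injury. Validate again before going beyond four weeks, and switch ablation systems if background scarring approaches the benefit you expect.

This control may become less pressing with brief dosing, driver populations of similar size, or an allele shown to be tight under toxin challenge.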